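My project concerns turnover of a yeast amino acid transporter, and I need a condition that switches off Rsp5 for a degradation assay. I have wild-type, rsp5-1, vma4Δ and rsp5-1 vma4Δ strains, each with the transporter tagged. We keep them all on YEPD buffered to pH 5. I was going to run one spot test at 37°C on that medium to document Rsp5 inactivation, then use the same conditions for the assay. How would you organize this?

Expect your rsp5-1 single mutant to grow in that spot test. YEPD buffered to pH 5 suppresses its temperature sensitivity, even though ubiquitin ligation might seem unrelated to the medium's pH. Very poor growth at 37°C should appear in rsp5-1 vma4Δ instead. You therefore cannot assume that warming switches Rsp5 off in both strains.

1. Pour unbuffered YEPD and YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. Spot matched dilutions of wild type and rsp5-1 on each, and incubate at 25°C and 37°C.

2. Read the warm plates together. If the mutant grows only with buffer, the medium is suppressing it. If it grows on both, verify the strain and the incubator before continuing.

3. Put all four genotypes on the same pH 5 plates at both temperatures, using independent spores recovered at 25°C. Confirm that the vma4Δ strains grow poorly at pH 7.5.

4. Express fitness relative to wild type on each plate, and multiply the two single-mutant values. A double mutant well below that product indicates an interaction. Suppression helps you here, since a dead single mutant would conceal any further defect.

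5. Measure Rsp5 function directly under your assay conditions, because growth does not show that every substrate is handled normally. Shift all four strains in parallel and follow transporter ubiquitination and surface level. Compare rsp5-1 with wild type, and the double mutant with vma4Δ. If the transporter stays at the surface, use FM 4-64 uptake to check for a general endocytosis block.

6. If you need to know why the medium rescues growth, vary pH at matched salt concentration. The mechanism is unknown, and potassium or osmotic effects have not been excluded.

Support for suppression is qualitative and limited to rsp5-1 and glc7-12 in one laboratory. Colonies may be smaller than wild type, and your first two steps should settle what happens in your background.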